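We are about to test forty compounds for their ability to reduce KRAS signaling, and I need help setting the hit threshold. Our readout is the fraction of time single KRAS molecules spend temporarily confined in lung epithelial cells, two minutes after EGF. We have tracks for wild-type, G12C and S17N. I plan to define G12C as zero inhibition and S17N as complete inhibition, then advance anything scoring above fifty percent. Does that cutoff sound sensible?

Fix the endpoints before choosing a cutoff, because your scale could run backward. Confinement registers binding to slow activators as well as effectors. EGF can leave SOS1 confined about twice as much as BRAF, and S17N releases SOS1 poorly. This is the probable reason it can be confined more than oncogenic or wild-type KRAS. A useful compound that held inactive KRAS on SOS1 might also raise confinement, and you would discard it.

1. Compare your three constructs, and track SOS1 and BRAF at two minutes. The effect is not seen consistently across labs, so establish whether your cells show it.
2. Replace S17N with receptor-inhibited wild-type as the low endpoint. Add a later time point, since oncogenic KRAS may respond more slowly.
3. Flag compounds that shift confinement in either direction beyond the variation among vehicle replicates.
4. Run GTP pull-downs on those compounds. Where confinement rises while loading falls, test SOS1 colocalization against an inert membrane protein, and repeat after SOS1 depletion.

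Advance compounds on confirmed loss of KRAS activation, and use those to calibrate your cutoff.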